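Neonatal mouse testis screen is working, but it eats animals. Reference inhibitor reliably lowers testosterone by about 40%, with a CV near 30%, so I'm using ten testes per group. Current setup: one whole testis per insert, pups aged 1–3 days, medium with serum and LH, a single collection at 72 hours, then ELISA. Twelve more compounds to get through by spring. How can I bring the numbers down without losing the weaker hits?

Cut each testis into pieces and use each well as its own control. Much of your 30% CV is probably starting variation between testes, which a baseline measurement removes.

Try four similar pieces per testis, giving eight per pup, with one piece per insert in about 300 to 400 µL, or whatever keeps it at the air interface. Culture everything in control medium for 24 hours, collect that as baseline, then treat for 48 to 72 hours with daily changes. Keep LH and the serum lot constant. Analyse log testosterone with log baseline as a covariate and pup as a block. Spread treatments within each pup, because the pup remains your biological replicate.

Eight pieces cover two vehicles, the reference inhibitor and five compounds at one concentration. At six pups per set, twelve compounds would take about eighteen pups, against at least sixty plus controls now. Screen at the highest concentration that leaves the tissue healthy, and reserve dose responses for hits.

Pilot this on four to six pups, including a reference dose giving roughly 20 to 25% inhibition. Your current design only has 80% power for a drop of around 30%, so it may already miss weak hits. If the residual CV falls to 15%, six replicates should detect about 25%, while at 20% you would need nine or ten. Retest anything borderline, and check that the smaller pieces still give readings well within the ELISA range.

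If quarters prove erratic, use halves. If cutting itself is the problem, keep whole testes, add the baseline and share controls across compounds. Using a single postnatal day helps either way, since output changes quickly after birth.

An H295R prescreen could help you choose concentrations, but I wouldn't discard its negatives, because it misses effects on LH signalling. It's also worth asking your animal facility for surplus male pups of the same strain.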